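Agar well diffusion is meant to reveal antibiotics by the clear zones they leave in a bacterial lawn. Yet a greasy peptide can make a zone at a small dose and none at a large one, for unknown reasons. With materials that disperse badly, generous loading can produce a false negative.

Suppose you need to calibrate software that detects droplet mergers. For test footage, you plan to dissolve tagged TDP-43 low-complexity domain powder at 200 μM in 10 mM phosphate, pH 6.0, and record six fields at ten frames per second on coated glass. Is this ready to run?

The plan relies on one heavy loading of a self-associating substance, and such substances can do less as more is added. Mergers are your clear zone, and may likewise be missing, although no common mechanism is implied. At 200 μM, expect little or no fusion from this domain, leaving the software nothing to detect. Excess protein can give tiny, stalled droplets and low turbidity, so revise the preparation.

1. Start at about 40 μM, where droplets of roughly 2–4 μm fuse best. The window is narrow, so bracket it with 20 and 80 μM.
2. Match the final pH, because more powder brings more residual acid.
3. Image at equal ages and confirm mergers by eye. The cloudiest sample may only stick.
4. Never take a clear, concentrated sample to be near saturation. Dilute it twofold with the same buffer, watch several minutes for larger droplets and more cloudiness, and go lower for fusion.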